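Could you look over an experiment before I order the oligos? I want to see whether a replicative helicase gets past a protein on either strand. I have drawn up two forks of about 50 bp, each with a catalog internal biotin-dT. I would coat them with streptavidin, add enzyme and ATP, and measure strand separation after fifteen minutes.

Preload your helicase using ATPγS, attach the blocking protein afterward, and only then add ATP with excess biotin. Coating such small forks beforehand can cut unwinding roughly in half, seemingly by impeding loading, and you could mistake that for stalling. The effect varies with design, so try both orders.

Also order a PEG4-linked biotin, or buy traptavidin. With the standard linker, streptavidin grips single strands but detaches from duplexes, mimicking displacement. Confirm that your annealed forks keep their protein through fifteen enzyme-free minutes in free biotin at reaction temperature.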